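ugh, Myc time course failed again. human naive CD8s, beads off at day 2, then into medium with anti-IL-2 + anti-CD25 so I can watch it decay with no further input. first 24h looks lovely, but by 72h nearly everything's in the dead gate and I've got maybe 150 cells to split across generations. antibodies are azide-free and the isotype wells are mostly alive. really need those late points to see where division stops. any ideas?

They're most likely dying of cytokine withdrawal, since blocking IL-2 also removes their main survival signal. Keep both blockers and add IL-2 with them when the beads come off: 31.6 U/ml with 5 µg/ml anti-IL-2 (MQ1-17H12) and 1 µg/ml basiliximab. That's more than the antibodies can neutralise, but with CD25 blocked it supports survival while leaving division and Myc decay essentially unchanged. Retitrate if your clones or concentrations differ.

IL-2 is still an input, so compare Myc decay and division profiles with blockade alone over the first 24 to 48 hours, and lower the dose if either shifts. If you need strictly no added cytokine, try 10 to 20 µM Q-VD-OPh with a DMSO control. It blocks apoptosis without adding a growth signal. IL-7 at 1 to 10 ng/ml is another option with the same checks, though activation lowers CD127, so rescue may be partial. Avoid IL-15, which drives CD8 division, and Z-VAD, which can impair T cell proliferation. If none of these works, BCL-2 or BCL-xL overexpression is the more laborious fallback.

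Plate five to ten times as many wells for the late points, keeping the density unchanged, and pool them at harvest. Add 36, 48 and 60 hour samples too, as division may stop well before 72. Run an unwashed aliquot with counting beads before fixing for Myc, then divide each generation's count by 2^i, where i is its division number. If the sum holds steady while mean division plateaus, they've really stopped, and you aren't just losing the most divided cells.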